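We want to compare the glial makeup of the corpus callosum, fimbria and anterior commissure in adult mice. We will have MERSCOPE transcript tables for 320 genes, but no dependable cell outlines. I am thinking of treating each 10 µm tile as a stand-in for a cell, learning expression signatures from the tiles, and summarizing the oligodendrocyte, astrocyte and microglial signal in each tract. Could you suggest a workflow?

Matching tiles to cell size is the usual first choice, but it can undermine the signatures your comparison depends on. With a few hundred genes in mouse brain, independent component analysis (ICA) can give many more single-gene components at 10 µm than at wider spacings. If your astrocyte component were essentially Gfap alone, a difference between tracts might reflect nothing more than regulation of that gene.

Build the signatures from 40 µm tiles. You give up spatial detail, but astrocytes and microglia remain recoverable even though they share tiles with their neighbors.

Tile the whole section and discard any tile with four or fewer transcripts. Pass every gene through sctransform, then request 100 components from FastICA. Reverse any component whose most extreme weight is negative, and filter for kurtosis over 3. For each survivor, read its map alongside its contributing genes, those with loading z-scores of magnitude 3 or higher. Throw out components that make no biological sense and cluster the tiles using the others.

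Before summarizing anything, confirm that each glial signature contains several markers that agree, such as Cx3cr1, P2ry12 and Tmem119 for microglia if your panel includes them. Wider tiles are not known to identify cell types more accurately, so this inspection is worth your time. Then outline the tracts and average each glial component's score within them. Those averages compare a signature's strength between tracts. They are not cell counts or percentages.

If a thin tract has too few tiles clear of gray matter, put one section through the identical workflow at 10, 20 and 40 µm. Most of the reduction in single-gene components can come by 20 µm. Tally them, but select the smallest tile that preserves both the glial marker sets and understandable clusters. Wherever your tracts are wide enough to make that unnecessary, run the comparison at 40 µm.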